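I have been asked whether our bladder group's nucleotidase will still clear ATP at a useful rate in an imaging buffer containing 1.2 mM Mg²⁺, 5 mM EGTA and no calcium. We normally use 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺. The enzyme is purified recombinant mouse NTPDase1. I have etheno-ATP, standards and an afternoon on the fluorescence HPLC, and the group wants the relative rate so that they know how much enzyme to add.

These data arise as an enzyme removes phosphates from fluorescent ATP and the column separates the remaining substrate from its products. Each peak reflects every activity in the tube that makes or consumes that species.

That matters when tissue supplies the enzymes. In the mixture released from bladder lamina propria, EGTA with magnesium can accelerate ATP hydrolysis while blocking ADP hydrolysis, so ADP accumulates. NTPDase1's textbook properties would mislead me there, and I would test each step separately. Reports differ between labs, so any such mixture needs its own check.

My tube, however, contains one purified recombinant enzyme. There are no companion nucleotidases to respond differently, and an ordinary initial-rate comparison will answer the question.

1. I will prepare both buffers, matching their pH after adding EGTA, and dilute equal amounts of the same enzyme stock into each.
2. I will warm triplicate reactions and enzyme-free blanks to 37°C, then start them with 2 µM etheno-ATP.
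3. I will sample at zero and every two minutes for ten minutes, quenching in cold pH 4 buffer.
4. After HPLC, I will calculate the percentage remaining as 100 × etheno-ATP / total etheno-purines.
5. I will fit the early, linear decline and subtract the blank's slope. If more than about a tenth of the substrate disappears over the fitted interval, I will repeat with less enzyme in both buffers.
6. I will divide the imaging-buffer rate by the normal-buffer rate and report that ratio with its uncertainty.

Staying in the linear range matters most, because two reactions near completion look alike even when their rates differ. NTPDase1 accepts magnesium, so I expect useful activity. At this substrate concentration, the group can divide their usual enzyme amount by my ratio to get the amount they need.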